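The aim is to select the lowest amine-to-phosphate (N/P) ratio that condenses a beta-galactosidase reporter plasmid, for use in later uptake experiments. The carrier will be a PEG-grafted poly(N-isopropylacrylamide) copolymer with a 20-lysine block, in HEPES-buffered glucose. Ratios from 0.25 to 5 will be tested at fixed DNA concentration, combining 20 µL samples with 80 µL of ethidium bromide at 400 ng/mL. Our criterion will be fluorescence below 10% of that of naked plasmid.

Background measurement. The selected ratio depends on a small signal crossing a threshold, so the background will be settled first. This carrier can depress ethidium fluorescence by roughly one quarter in the absence of DNA. If the background is also depressed around polyplexes, subtracting plain dye would bring the curve under 10% too soon. One plate will therefore carry the polyplex series, naked plasmid with dye, plain dye, and a DNA-free carrier-plus-dye series covering every concentration tested.

Choice of blank. At each ratio we will calculate plain dye minus carrier plus dye. We will compare that difference with the net naked-plasmid signal and with the residual polyplex signal, particularly near the threshold. Plain dye will serve as the blank only if the difference is negligible on both counts.

Calculation. In all other cases we will use:

Percentage remaining = 100 × (polyplex − carrier blank at that concentration)/(naked plasmid − plain dye).

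This calculation can be applied whatever causes the dimming, but we cannot claim that it is the more accurate one. Were free carrier alone responsible, it would overstate accessibility at low ratios, where much of the carrier is bound.

Inspection of the curve. With matched blanks, we expect fluorescence to decline as the ratio rises and to lie below a tenth of the naked-plasmid value beyond an N/P of about 1.3. Values well under zero will be treated as oversubtraction and investigated before use. A plateau at or above zero will not be taken as confirmation of the blank.

Independent evidence. Our blanks cannot tell excluded dye from intercalated dye that has been quenched, so the same ratios will be run on an agarose gel. The free plasmid band should vanish over approximately the interval in which fluorescence declines. Such agreement supports complex formation only, and leaves the correction untested.

Selection. We will carry forward the lowest ratio that falls below 10% with the chosen blank and shows no free plasmid band.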